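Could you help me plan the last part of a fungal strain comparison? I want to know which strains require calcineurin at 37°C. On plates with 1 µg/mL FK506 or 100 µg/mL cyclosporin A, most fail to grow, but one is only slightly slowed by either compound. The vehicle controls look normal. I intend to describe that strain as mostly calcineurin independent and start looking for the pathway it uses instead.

Delete calcineurin first, and expect a worse defect. Although the drugs use different binding proteins and stop related strains, both may inhibit incompletely in this one.

Compare two independent catalytic subunit deletions per background with their untreated parents at 24°C and 37°C. A mutant growing worse than its drugged parent suggests incomplete inhibition. Then run triplicate shaken liquid cultures at both temperatures for up to 96 hours, because a mutant's advantage on agar may disappear there.

Evidence for this pattern is limited, so treat your drug effect as a probable lower bound until you have checked.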